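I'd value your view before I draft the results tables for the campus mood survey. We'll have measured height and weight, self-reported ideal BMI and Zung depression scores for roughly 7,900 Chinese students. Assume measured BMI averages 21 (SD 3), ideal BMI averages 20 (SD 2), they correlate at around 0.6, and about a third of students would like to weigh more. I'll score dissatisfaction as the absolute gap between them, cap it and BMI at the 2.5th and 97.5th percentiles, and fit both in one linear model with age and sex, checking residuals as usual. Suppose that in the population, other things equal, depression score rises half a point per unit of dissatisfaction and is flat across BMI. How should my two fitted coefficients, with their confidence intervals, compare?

Let's start with the overlap between the predictors, because dissatisfaction is calculated from BMI and we might worry that the model cannot separate them. The signed gap, measured minus ideal, has mean 1 and variance 9 + 4 − 2 × 0.6 × 3 × 2 = 5.8, so its SD is about 2.4. Its correlation with BMI is about 0.75.

But we are using the absolute gap, and a third of students lie on the negative side. Folding them over means that dissatisfaction rises towards both ends of the BMI range. Assuming roughly normal distributions, we get an SD near 1.6 and a correlation with BMI of only about 0.37. The variance inflation factor is then about 1.16, which widens the standard errors by roughly 8%. We would need a correlation around 0.9 for serious trouble, and neither realistic BMI skew nor adjustment for age and sex should take us there.

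Next we consider the capping. Students beyond the dissatisfaction cap keep their higher depression scores while their predictor is pulled in, which can steepen the slope slightly and leave a trace for BMI to pick up. With only 2.5% capped at each end, we would expect a shift of a few hundredths at most, too little to alter the comparison.

For precision, let's assume a residual Zung SD of roughly 9 points. With 7,900 students, that gives standard errors of about 0.07 for dissatisfaction and 0.04 for BMI.

So we should recover the pattern you supposed. The dissatisfaction coefficient should be near 0.5 points per unit, with a rough 95% interval of 0.36 to 0.64, clearly excluding zero. The BMI coefficient should be near zero, with a narrower interval of roughly ±0.08 that will usually include zero. You can draft the tables with both terms in the one model.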